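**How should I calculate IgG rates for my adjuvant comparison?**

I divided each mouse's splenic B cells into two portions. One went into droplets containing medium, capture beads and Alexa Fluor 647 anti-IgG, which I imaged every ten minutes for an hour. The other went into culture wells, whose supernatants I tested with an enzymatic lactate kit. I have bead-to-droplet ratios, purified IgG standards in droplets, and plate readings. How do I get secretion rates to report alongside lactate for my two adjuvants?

**Best answer:** Your ratios arise because secreted IgG binds the beads and recruits fluorescent probe from the surrounding liquid. The beads brighten relative to the rest of the droplet, and standards translate that contrast into concentration.

This reading can fail when live B cells share droplets with an enzymatic lactate mix, because together they can destroy Alexa Fluor 647 fluorescence. Your kit only touched supernatant from separate wells. Your droplets therefore lack that combination, and the ordinary analysis is appropriate:

1. Select droplets containing one cell, and remove those with tracking, focus or stitching errors.
2. Fit a calibration curve of ratio against known IgG concentration, using standards with matching beads, probe and imaging settings. Use its rising portion, since excess IgG can saturate the beads and lower the ratio.
3. Set a detection threshold from the variation among empty droplets, and apply the same rule to both adjuvants.
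4. Convert each cell's ratios to concentrations, and fit the slope against time within the calibrated range. Report cells that exceed the range too quickly as above the quantification limit.
5. Calculate molecules per second as slope in moles per liter per second × droplet volume in liters × Avogadro's number.
6. For each mouse, report the fraction of cells secreting detectably and the median rate among them. Compare adjuvants with mice as the replicates.

For lactate, read concentrations from the plate's standard curve and subtract the medium-only value. Multiply by culture volume, allowing for any dilution, then divide by viable cell number and incubation time.

You can present both results side by side for each mouse. The lactate value is a population average, so it describes the culture without identifying which individual cells released the most.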